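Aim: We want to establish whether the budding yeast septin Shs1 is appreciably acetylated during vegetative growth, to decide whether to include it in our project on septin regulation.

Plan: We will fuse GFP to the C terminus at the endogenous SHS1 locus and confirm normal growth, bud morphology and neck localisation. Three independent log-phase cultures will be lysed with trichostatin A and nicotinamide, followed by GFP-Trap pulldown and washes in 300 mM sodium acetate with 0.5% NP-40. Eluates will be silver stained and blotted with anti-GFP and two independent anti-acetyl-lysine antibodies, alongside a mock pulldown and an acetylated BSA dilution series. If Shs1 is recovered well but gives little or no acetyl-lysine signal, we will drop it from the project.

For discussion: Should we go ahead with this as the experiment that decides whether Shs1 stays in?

We would drop Shs1 on a blank blot, so what matters most is whether we could lose a real signal. Trichostatin A and nicotinamide cover the main deacetylase families during lysis, two antibodies reduce the risk of sequence preference, and silver staining will show recovery. Acetylated BSA confirms that detection works, although its many modified lysines make it a generous standard.

The acetate wash looks suspicious but should be harmless. Free acetate does not acetylate lysines without being activated, and it will be separated from the protein on the gel before either antibody is added. Other septins will probably come down too and may be acetylated, but Shs1-GFP, at roughly 90 kDa, should run above them.

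The GFP is harder to dismiss. It gives us a handle, but it also puts a folded domain on the end of Shs1's flexible C-terminal extension, a regulatory region that carries many modifications. It could hinder an acetyltransferase or change the tail's contacts, leaving the fusion poorly acetylated even if native Shs1 is well modified. Normal growth, morphology and localisation do not exclude this, because Shs1 is dispensable in many backgrounds and could lose a modification while still reaching the neck. Every replicate and both antibodies would share that blind spot. GFP also brings its own lysines, so even a positive signal would be somewhat ambiguous.

We cannot say that interference is likely, but we can be quite sure that none of our controls would detect it. We should therefore make the decision on untagged Shs1, recovering it with the septin complex through a small tag on Cdc10 and keeping the inhibitors, antibodies and standards as planned. Because native Shs1 runs closer to Cdc3, we should include the same pulldown from an shs1 deletion strain to establish which band is ours and that it is resolved. If native Shs1 is recovered well and still gives little signal with either antibody, we can reasonably drop it.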